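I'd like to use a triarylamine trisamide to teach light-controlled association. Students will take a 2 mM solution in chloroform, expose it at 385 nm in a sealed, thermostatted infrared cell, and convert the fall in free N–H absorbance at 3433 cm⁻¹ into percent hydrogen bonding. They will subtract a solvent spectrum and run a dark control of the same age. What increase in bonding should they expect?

Evaporation or warming under the lamp would be the usual concern, but your sealed, thermostatted cell deals with both. I'd look instead at the calculation, which credits everything that disappears to a single process. Whenever something else contributes, and the blank lacks it, the named quantity comes out too large.

Biochemists meet this when measuring how much added ATP a protein binds. The purified protein can already carry ATP, probably from the bacteria that made it, and a protein-free blank lets that pass as new binding.

Your extra contributor is oxidation. Light in chloroform makes triarylamine radical cations, which also deplete the free band, and neither control contains them. Expect an apparent rise, perhaps a large one, which students could mistake for assembly even if little occurs.

Have them report the irradiated value and the increase as upper bounds. Unlike the protein's ATP, this background can't simply be subtracted, because a few percent of radicals can alter the spectra of several times as many molecules, probably by forming mixed-valence aggregates with neutral ones. Red-shifted bands won't settle it either, since oxidised species absorb near 3200 and 1566 cm⁻¹. The class should claim assembly only if the ordinary stack bands at 3290 and 1655 cm⁻¹ outgrow the dark control and prompt small-angle scattering agrees.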